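A reporter glows in cells kept in the dark, although the RNA editor that activates it is supposed to need light. Illumination controls only the editing enzyme's delivery to its target. The enzyme itself stays active, and when overexpressed and hyperactive it edits with no guidance at all.

A plant receptor engineered for a synthetic chemical likewise answers weakly to its former hormone at high doses, probably through leftover affinity. In each case the favoured route is closed, but sheer quantity makes a poor route count.

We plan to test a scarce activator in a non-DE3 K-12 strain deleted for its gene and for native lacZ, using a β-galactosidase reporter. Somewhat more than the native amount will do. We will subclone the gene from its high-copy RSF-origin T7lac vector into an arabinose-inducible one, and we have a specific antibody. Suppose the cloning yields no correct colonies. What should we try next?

The plan writes off the starting plasmid because its preferred route to expression is closed. Yet inefficient activity, multiplied many times, can meet a small need. Host polymerase is probably the unguided enzyme here, and copy number supplies the quantity. Counting the output as zero would mean more cloning for something that may already be in the freezer.

Unlike the editor's background, this activity is worth keeping. Without T7 polymerase, a high-copy T7lac plasmid can give above-native expression that follows IPTG dose, although the evidence is limited to one regulator. Transform the original plasmid into the reporter strain and try 0, 3, 5, 10 and 15 µM IPTG. Harvest at OD600 0.6 and immunoblot against native levels, normalizing to total protein. About 10 µM may suffice, but assay at the dose the blot supports, with empty vector treated identically.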